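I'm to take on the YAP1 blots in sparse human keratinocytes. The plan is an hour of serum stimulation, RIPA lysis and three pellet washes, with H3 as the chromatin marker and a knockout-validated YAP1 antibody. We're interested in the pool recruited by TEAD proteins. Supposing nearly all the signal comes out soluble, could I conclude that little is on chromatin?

Most people would question the antibody, but the knockout validation covers that. What bothers me is inferring attachment in life from attachment after extraction. Handling can undo weak contacts while leaving strong ones, much as the dye in blue-native gels can split ATP synthase and make it look unassembled. RIPA could free YAP1, leave H3, and have me calling a bound protein unbound.

Labs get mixed results here, with no known explanation, so I need my own check. I'll stain matched cultures, as I would when using ordinary fractionation for simple localization. Visibly nuclear YAP1 that blots as soluble would suggest washout. To assess binding, I'll crosslink intact cells with 1 mM DSP for 30 minutes, quench with Tris, extract in 6 M guanidine, and reduce the rinsed pellet with DTT. I'll confirm that actin is gone, and compare pelleted YAP1 with and without DSP before concluding anything.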